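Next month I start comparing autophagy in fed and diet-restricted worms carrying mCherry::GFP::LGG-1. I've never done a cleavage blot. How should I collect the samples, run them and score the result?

I'd compare synchronized, age-matched adults by anti-GFP blot and score cleaved reporter as a fraction of the total. Pilot it first with fed worms, worms starved for several hours, and an autophagy-deficient control such as atg-7 RNAi, to learn which bands depend on autophagy.

For the experiment, collect 100 to 200 adults per sample from at least three independent populations, at the same time of day. Exclude progeny by picking or settling, and remember that fed adults carry more embryos. If you use FUdR, use it in both groups. Wash three times in M9 with 0.01% Triton X-100 to prevent sticking, finishing within ten minutes so the fed worms don't begin starving. Leave 20 µL and snap-freeze. Add 20 µL of hot 2x reducing sample buffer, heat at 95°C for five to ten minutes, and spin.

Load 30 to 50 worms' worth per lane on a 4 to 20% gel and transfer to PVDF. Stain for total protein, since restricted worms are smaller. Block in 5% milk and start with anti-GFP at 1:1,000 overnight at 4°C. Include non-transgenic worms and keep the membrane whole: expect full-length reporter near 70 kDa, with possible products near 55 kDa (mCherry::GFP) and 27 kDa (GFP). The two fluorophores can stay joined after cleavage, so missing free GFP needn't mean the assay failed. Either or both products may appear in your worms, and the joined pair should also react with anti-mCherry. Boiling can break mCherry too, so count only products that fall in the autophagy-deficient control.

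Using unsaturated exposures, subtract background, sum those products and divide this cleaved signal by cleaved plus full-length signal. Treat each population as one replicate, and run its fed and restricted samples on the same gel. Report full-length signal relative to total protein too, because diet can change reporter expression.

A higher cleaved fraction suggests more lysosomal delivery, but also depends on how long the fragments survive. If they are faint, try anti-mCherry, since mCherry persists better in lysosomes. Back up the result by counting yellow and red-only puncta in sibling worms, using non-transgenic animals to exclude gut granule autofluorescence.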